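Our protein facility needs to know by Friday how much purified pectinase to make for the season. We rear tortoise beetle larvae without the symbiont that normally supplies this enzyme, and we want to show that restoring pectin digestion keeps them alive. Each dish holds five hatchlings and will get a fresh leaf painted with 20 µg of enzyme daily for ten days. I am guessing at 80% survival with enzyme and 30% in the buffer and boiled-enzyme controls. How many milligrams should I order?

Most people would size the experiment for 30% against 80%, get about 12 larvae per group, and order accordingly. That order would be far too small, because boiled enzyme is food. Your larvae struggle to reach protein inside leaf cells, so even a trace on the surface can save some of them.

1. Plan four groups with the same wetting agent: buffer, active enzyme, boiled enzyme and an equal mass of serum albumin. Add galacturonic acid as a fifth to test whether the breakdown product is nourishing.

2. Put both protein controls midway, at 55% survival. Evidence for the size of this effect is thin, so pilot them if you can.

3. For 80% power at two-sided α = 0.05, use n ≈ 7.85 × [p₁(1−p₁) + p₂(1−p₂)]/(p₁−p₂)², where p₁ and p₂ are survival proportions. You need 52 larvae per group for 55% against 80%, and 58 for 30% against 55%.

4. Multiply the larger number by 1 + (m−1)ρ for shared dishes. With m = 5 larvae and an assumed within-dish correlation of ρ = 0.1, you need 17 dishes per group.

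5. Convert dishes to mass. Each protein group uses 17 × 10 × 20 µg, or 3.4 mg. Active and boiled enzyme together take 6.8 mg.

6. Try other guesses. Protein controls at 45% or 65% would require up to 45 dishes per group and 18 mg of enzyme.

Order 18 mg if you can rear that many larvae, plus extra for losses and assays. Confirm that boiling abolishes activity and that the active enzyme works in the wetting agent and the gut.

Analyze survival with a Cox model that accounts for dishes. Active against boiled enzyme estimates the benefit of digestion, and albumin against buffer estimates the benefit of protein. If boiled enzyme beats albumin, look for residual activity or contaminants.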